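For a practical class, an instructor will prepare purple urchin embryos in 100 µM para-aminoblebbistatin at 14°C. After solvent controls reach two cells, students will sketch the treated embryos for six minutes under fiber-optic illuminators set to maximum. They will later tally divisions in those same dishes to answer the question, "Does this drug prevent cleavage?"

**Why could the tally mislead?**

Intense white fiber-optic light for 5–7 minutes starts constriction in arrested embryos, which can then divide without washout. Students could mistake this for drug failure.

**Which comparison would reveal it?**

Keep a second treated dish dark, and score both simultaneously for pronounced furrows or division. Match their temperatures, since it is unknown whether heat or drug inactivation causes release.

**What if only the sketched embryos escape?**

Try gentler lighting and repeat the comparison, without assuming that dimmer is safe. Answer the class question using unexposed embryos.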